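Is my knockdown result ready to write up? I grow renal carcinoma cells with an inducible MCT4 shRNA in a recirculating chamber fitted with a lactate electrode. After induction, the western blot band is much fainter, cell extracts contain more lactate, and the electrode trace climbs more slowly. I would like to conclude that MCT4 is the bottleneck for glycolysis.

Best answer: Plot sustained output against directly measured permeability, tracking intracellular pH throughout. Load cells with lactate, withdraw it, and divide initial efflux (rate of pH rise times intrinsic buffering capacity) by [H⁺]in[lactate]in. Proportional declines at unchanged intracellular pH would support your conclusion.

Blots and extracts cannot, because slight cytoplasmic acidification, including from recirculated medium, slows glycolysis by itself. Extra internal lactate can even restore efflux, as in pancreatic cancer lines. Reports conflict, though: breast cancer and osteosarcoma output can remain low, and lactate inhibits mouse T-cell glycolysis. Check your line's lactate tolerance too.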